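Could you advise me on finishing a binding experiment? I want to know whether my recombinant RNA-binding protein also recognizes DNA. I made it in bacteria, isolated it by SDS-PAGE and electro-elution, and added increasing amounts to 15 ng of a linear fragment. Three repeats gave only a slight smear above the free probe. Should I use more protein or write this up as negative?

Hold off on both. Even boiled, gel-purified protein can bring along bacterial RNA that hides DNA binding. How often is unknown, so test your batch.

Digest half with RNases A and T1 for 30 minutes at 37°C, giving the remainder buffer only. Repeat your series with both halves, adding probe with RNase alone to exclude shifts caused by the enzyme. Believe another negative only if the digested protein stays in the supernatant and both gel staining and A260/280 indicate no RNA. Should it precipitate or retain RNA, try anion exchange, or wash it with urea on a column and refold it.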